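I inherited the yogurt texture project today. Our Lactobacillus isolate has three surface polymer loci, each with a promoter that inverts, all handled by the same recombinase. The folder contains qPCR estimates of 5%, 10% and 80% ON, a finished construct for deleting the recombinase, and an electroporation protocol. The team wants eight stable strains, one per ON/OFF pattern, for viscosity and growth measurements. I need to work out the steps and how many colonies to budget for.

A deletant keeps the orientations its ancestor had when the recombinase disappeared, so a collection of deletants mostly repeats the culture's commonest pattern. Mine would be OFF/OFF/ON. Assuming independence, ON/ON/OFF has a frequency of 0.05 × 0.10 × 0.20 = 0.001. For 95% odds I need n = ln(0.05)/ln(1 − p) clones, roughly 3,000, and siblings from one integrant would not count as independent.

I would do better to lend the enzyme back to one mutant and then withdraw it. Expressed from a plasmid, a recombinase can erase the native preference, putting rare patterns within reach.

First, I will confirm one markerless deletant, whatever its pattern.

Second, I will clone the intact gene behind a promoter active in Lactobacillus, on a replicating plasmid that I can cure. An integrated copy would stay and keep flipping things.

Third, I will transform, grow with antibiotic, and compare orientation PCRs with the parent and wild type. I move on only when all three switches show plenty of both states. Otherwise I passage longer or change the expression level. This checkpoint matters because the approach rests on one enzyme in another genus, and I cannot assume equal frequencies.

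Fourth, I will passage several separate cultures without drug, plate them, and patch for sensitive colonies, continuing if few appear.

Fifth, I will type all three promoters in those colonies and use the first batch to estimate p. A pattern at 5% would need about 60 clones.

Sixth, I will restreak several independent isolates per pattern, verify loss of plasmid and gene by PCR, and retype after passage. Continued flipping would suggest a second recombinase. A missing pattern or an incurable plasmid means turning to allelic exchange.

Before handing over the strains, I will sequence the switches, since repeat number may affect transcription, and measure all three transcripts in each pattern. I will also look for settling before trusting optical density.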